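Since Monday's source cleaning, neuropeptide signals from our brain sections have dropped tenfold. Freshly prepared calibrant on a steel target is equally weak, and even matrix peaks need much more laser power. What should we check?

The likeliest cause is something left misaligned, unseated or disconnected during Monday's cleaning. Weak fresh calibrant on steel clears your tissue preparation, and needing more power even for matrix makes me suspect first that less laser light is reaching the target.

1. Check the laser path. A smear or solvent film on the window or mirror, or a nudged optic, reduces the energy density. Fire at a thin, even matrix layer using your old settings and watch the camera. Little ablation, or an enlarged or displaced mark, points to optics or focus. Have accessible optics cleaned by the manufacturer's procedure.
2. Check that the target and carrier sit flat and at the right height, since this affects both focus and extraction. Reseat them, and try another carrier if you have one.
3. If ablation looks normal, suspect ion extraction. With the instrument safely shut down and high voltage off, have whoever cleaned it check the orientation and seating of the extraction plate, lenses or funnel, along with every contact. Look for swab fibres in the apertures.
4. Compare voltage and pressure readbacks with a log from before Monday. Poor vacuum suggests a pinched seal or residual solvent, so inspect the O-ring and pump overnight. Unstable voltages suggest damp or dirty insulators, and you should stop if there is arcing. Normal readbacks don't exclude a disconnected electrode.
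5. Reload the last good method and confirm the laser attenuator, focus and detector settings, in case a restart reset them. Run any tuning prescribed after cleaning.

Do the ablation test, readbacks and method check first, as none requires venting. After each change, measure the same calibrant at fixed power and shot count, comparing intensity and resolution with an old spectrum.

If that doesn't restore it, ask the service engineer to measure laser energy at the target and check alignment. Meanwhile, keep valuable sections at −80 °C, and recalibrate before imaging again.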